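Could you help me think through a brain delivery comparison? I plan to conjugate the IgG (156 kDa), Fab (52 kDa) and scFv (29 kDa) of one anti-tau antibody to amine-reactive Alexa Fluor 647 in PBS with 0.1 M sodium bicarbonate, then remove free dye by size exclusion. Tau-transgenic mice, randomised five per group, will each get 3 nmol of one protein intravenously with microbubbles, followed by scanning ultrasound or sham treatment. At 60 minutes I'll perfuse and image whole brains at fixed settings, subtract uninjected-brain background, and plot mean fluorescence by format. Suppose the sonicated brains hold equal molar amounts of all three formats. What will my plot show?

Whole-brain fluorescence reports dye, so it compares moles of protein only if each molecule is equally bright. Standard amine-labelling protocols were developed around IgG, which has roughly 80 to 90 lysines and comfortably carries several dyes. Comparisons among similarly labelled IgGs silently rely on that similarity. A Fab has roughly a third as many lysines and an scFv fewer still, so under comparable conditions the fragments will generally carry fewer dyes per molecule. Size exclusion removes free dye but leaves this difference intact, as do equimolar dosing, fixed settings and background subtraction.

The effect is likely to be large. If labelling follows protein mass, brightness per mole will scale as 156:52:29, or roughly 5.4:1.8:1. Self-quenching on heavily labelled IgG, or using the same molar dye excess for each protein, could compress that spread, but nothing in the plan ensures equal brightness.

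With equal molar amounts in the sonicated brains, the plot will most likely show IgG highest, Fab intermediate and scFv lowest, with up to roughly fivefold between the extremes. It would falsely suggest that larger formats are delivered better. The remedy is to measure each conjugate's degree of labelling from absorbance at 280 and 650 nm and, preferably, to convert fluorescence to moles using standards of each conjugate in blank brain homogenate, reading the samples as homogenates too. That calibration also accounts for quenching and should bring the three groups level.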